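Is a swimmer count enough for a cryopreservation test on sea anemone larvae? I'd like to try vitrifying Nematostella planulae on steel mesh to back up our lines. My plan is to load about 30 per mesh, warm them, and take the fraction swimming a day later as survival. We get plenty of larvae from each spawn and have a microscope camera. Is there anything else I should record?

Record body volume as well, for both thawed and untreated planulae of the same spawn and age. In the coral Lobactis scutaria, mesh vitrification yields swimmers that seem normal but have around a third to a half of the expected volume. They are probably fragments, in which case one larva can add several "survivors" to the tally. That may or may not carry over to your anemone, and watching them swim won't tell you.

At 24 hours, tally just the normally shaped ones that swim directionally. Photograph them and the controls with a stage micrometer in a shallow well with a flat meniscus. Fit ellipses, halve the major and minor axes to get b and c, and approximate volume as (4/3)πb²c, using the same approximation for both groups. Then compare histograms and medians. To find out whether any are counted twice, vitrify some singly and check their separate wells for multiple swimmers.

Use your planned survival fraction if the sizes agree. Otherwise, publish swimmers recovered per larva loaded, with volume relative to controls.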